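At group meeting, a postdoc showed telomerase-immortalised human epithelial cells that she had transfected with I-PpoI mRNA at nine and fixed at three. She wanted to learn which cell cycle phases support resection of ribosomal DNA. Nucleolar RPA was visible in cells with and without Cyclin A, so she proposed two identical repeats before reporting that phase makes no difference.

Spend those repeats on fixations at 0, 1, 2, 4 and 6 hours, and compare phases at 1 to 2 hours. Resection is then mostly confined to S/G2, whereas G1 starts at around four hours, so repeating the afternoon harvest would keep concealing the difference. Confirm similar early γH2AX in both groups, and plot the share of damaged cells with nucleolar RPA in each, since the window varies between lines. Report late G1 signal separately. It may reflect breaks kept open by continued cutting, though that remains untested.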